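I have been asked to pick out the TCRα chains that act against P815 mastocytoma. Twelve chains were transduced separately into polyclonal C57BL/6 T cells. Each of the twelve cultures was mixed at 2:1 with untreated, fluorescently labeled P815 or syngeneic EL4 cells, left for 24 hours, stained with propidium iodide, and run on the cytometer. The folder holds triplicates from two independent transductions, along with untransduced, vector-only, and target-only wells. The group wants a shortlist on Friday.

First, could a useful chain have been lost before these files reached me? That happens when chains must drive proliferation against tumor cells to earn a place in the killing assay. T cells can kill a tumor without measurably dividing in response to it, possibly because it offers little costimulation. In such a screen I would add splenocytes of the tumor's MHC haplotype and advance chains that responded to either stimulator.

Here, though, all twelve chains went straight onto labeled targets, and the measurement is target death. Nothing depended on proliferation, so a splenocyte assay would have nothing to rescue. I can analyze the files as usual.

1. I will gate on fluorescent targets to exclude the T cells, keeping the scatter gate wide enough to include dying cells. The same gates will apply to all wells of a given tumor within a run.
2. For each well, I will divide the propidium iodide-positive fluorescent targets by all fluorescent targets.
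3. I will check the target-only wells for spontaneous death, since unhealthy targets would make the comparisons hard to read.
4. Within each transduction, I will compare every chain's P815 death with that in the untransduced and vector-only wells, using ANOVA with Tukey's correction. These controls matter because polyclonal T cells have some alloreactivity of their own.
5. I will make the same comparison for EL4, where death should stay at control levels.
6. I will shortlist chains that kill significantly more P815 than both controls while sparing EL4, and confirm that the two transductions agree. Any chain with conflicting results gets repeated.

Friday's table will show all twelve chains, with the dead fraction for each tumor beside the control values. The experiment already done answers the question the group asked.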